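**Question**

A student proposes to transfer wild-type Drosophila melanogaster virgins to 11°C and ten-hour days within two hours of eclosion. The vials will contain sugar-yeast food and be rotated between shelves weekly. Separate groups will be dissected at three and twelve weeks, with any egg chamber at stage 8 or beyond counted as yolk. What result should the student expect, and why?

**Model answer**

The two samples differ in how long they have experienced an unchanging signal. Biological responses frequently decline under constant stimulation, probably through adaptation, so constant conditions do not guarantee a constant state. For example, fish larvae bathed for days in an enzyme inhibitor can regain the enzyme's activity, possibly by making more of it.

Here the signal is cold with short days, and the response is suppression of yolk. The later group may therefore be less arrested. Anyone expecting dormancy to deepen would underestimate it from that sample, or wrongly blame the incubator.

The actual curve cannot be deduced from this argument. About half the females form yolk in the first two weeks, and probably resorb it. Incidence is lowest near week three and returns to about half by weeks six to nine. Rough expectations are under a tenth at three weeks and two thirds at twelve, though some strains never fall so low. To locate this strain's temporary deep arrest, the student should add weeks 0, 1, 2, 4, 6 and 9, with four independent groups of ten each time.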